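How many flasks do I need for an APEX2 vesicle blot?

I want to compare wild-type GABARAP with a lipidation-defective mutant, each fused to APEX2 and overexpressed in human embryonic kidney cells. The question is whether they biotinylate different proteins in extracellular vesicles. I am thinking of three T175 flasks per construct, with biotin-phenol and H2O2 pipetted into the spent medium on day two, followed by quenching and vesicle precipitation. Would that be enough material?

The point at which you label matters more than the flask count. Add those reagents over HEK293 cells expressing APEX2-GABARAP and you get biotinylated cells, but no detectable biotinylation in the vesicles, even with the fusion present in the prep. You would have no wild-type pattern to compare against. Assume the mutant needs the same handling.

What works is isolating first. Use exosome-depleted serum and pour off the medium at 48 h, before it has seen either reagent. Do a 10 min spin at 300 × g and a 20 min spin at 2,000 × g, concentrate tenfold, and pellet with a polymer kit. Now add biotin-phenol and peroxide as you would for live cells, and quench without breaking up the pellet. Lyse in RIPA for streptavidin-HRP. Blot for the fusion too, since the constructs need not be exported equally, along with Alix, CD81 and calnexin.

Pool the untreated medium for each construct, make two pellets from it, and label them with and without peroxide. Do the cells separately in their flasks.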